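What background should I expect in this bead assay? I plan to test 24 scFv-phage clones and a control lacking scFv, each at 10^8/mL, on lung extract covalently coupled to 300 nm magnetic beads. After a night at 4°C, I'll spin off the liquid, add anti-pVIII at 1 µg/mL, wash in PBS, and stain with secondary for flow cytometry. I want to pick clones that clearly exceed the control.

Best answer: People often fear that extract will leach off overnight, but yours is attached covalently.

The thing to examine whenever samples share a baseline is whether some could look positive merely by supplying more sticky material. In this assay, clearing away free phage before the primary lets background climb and scatter between 10^9 and 10^10/mL, so strong producers can imitate binders. That's why screens of untitred supernatants can benefit from staining with the free phage left in, where they probably mop up extra antibody.

Your samples, though, are all at 10^8/mL, tenfold below the start of that range, and your control matches them. No clone has a numerical advantage. Expect low background, but check with a known binder that so few phage still give a clear signal. Spin first as planned, stain, and compare each clone's geometric mean with the control's.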